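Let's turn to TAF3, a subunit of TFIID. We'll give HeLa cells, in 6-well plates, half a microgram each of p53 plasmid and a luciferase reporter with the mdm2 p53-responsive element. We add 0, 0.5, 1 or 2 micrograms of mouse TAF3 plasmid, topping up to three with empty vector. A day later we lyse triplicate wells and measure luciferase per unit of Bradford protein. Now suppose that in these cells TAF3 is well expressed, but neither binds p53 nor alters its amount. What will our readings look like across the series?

We have the same p53 plasmid and reporter in every well, and TAF3 neither binds p53 nor changes its level. HeLa's papillomavirus E6 promotes p53 degradation, but does so throughout the series. So we need to ask what else changes as we swap empty vector for TAF3 plasmid.

First, the protein could disturb general transcription. Excess TAF3 might tie up its partner TAF10 or occupy H3K4me3 sites, lowering luciferase without touching p53. To produce a convincing dose response, it would have to disable a substantial share of working TFIID within a day. That is possible, but one surplus subunit need not dismantle complexes already assembled. We also have a useful clue in the unchanged p53. It is short-lived here and made largely from a plasmid, so a broad transcriptional shutdown should lower it too. An effect selective for this promoter remains conceivable, but nothing given points to one.

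Second, the filler is not entirely inert. Constant DNA mass keeps the transfection reagent ratio and its toxicity about equal, but the smaller empty vector supplies more promoter copies per microgram. Assuming a shared backbone, replacing it might reduce total competing promoters by roughly a quarter. That could nudge the signal, but hardly shift it severalfold, and unchanged p53 again argues against much effect.

Third, Bradford measures protein from all cells, including untransfected ones, so it would not correct for selective loss of transfected cells. Good TAF3 expression and steady p53 make major loss unlikely. TAF3 itself adds negligible protein, and any detergent interference from the lysis buffer is shared across wells.

We therefore expect an approximately flat series, with luciferase per unit protein at 0.5, 1 and 2 micrograms staying near the p53-activated level seen without TAF3. We should see ordinary transfection scatter and perhaps slight drift, but no pronounced dose-dependent inhibition.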